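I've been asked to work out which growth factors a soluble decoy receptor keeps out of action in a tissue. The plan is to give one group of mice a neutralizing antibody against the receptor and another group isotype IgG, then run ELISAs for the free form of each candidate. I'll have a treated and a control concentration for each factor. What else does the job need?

I need evidence that the antibody removes each ligand once it is already bound. On preloaded mouse FLT-1-Fc plates, anti-FLT-1 lowers retained VEGF-A signal but leaves PlGF-2 signal unchanged. If my antibody is similarly uneven, a flat ELISA could hide a pool.

Why the difference? Perhaps a shape change loosens only VEGF-A, or perhaps PlGF-2 just sticks to the plate or blocker. That is unsettled, but I would run the same check either way. Fc-only wells will expose sticking, though they can't prove a shape change.

I'll load replicate receptor-Fc and identically blocked Fc-only wells with each ligand at 2 ng/ml for two hours at room temperature. Keeping ligand constant, I'll add antibody or isotype for six hours at doses spanning tissue exposure, then wash, read in the linear range and subtract Fc-only signal. Little net signal with isotype means fixing blocking or detection.

Where tissue-level antibody removes most net signal, I'll interpret my validated free-ligand ELISAs. For other ligands that stay flat, I'll try receptor knockdown or measure complexes before crossing them off.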